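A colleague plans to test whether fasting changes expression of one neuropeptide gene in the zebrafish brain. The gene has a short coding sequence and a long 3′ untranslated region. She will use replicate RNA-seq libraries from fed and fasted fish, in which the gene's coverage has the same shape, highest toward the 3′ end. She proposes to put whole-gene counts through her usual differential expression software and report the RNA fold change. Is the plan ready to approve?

The plan is sound. A peptide gene with heavy coverage over a long untranslated region deserves attention when different genes are being ranked to predict a tissue's main products. In that setting, the extra reads raise one gene's whole-transcript score relative to the others, and it can look dominant even though its peptide is scarce.

Her comparison is between samples for a single gene, and its coverage has the same shape in both groups. Whatever factor the untranslated reads contribute in fed fish, they also contribute in fasted fish. Call that factor k. The fold change is k times the fasted level divided by k times the fed level, and k cancels. We do not need to know what produces the shape for this to hold.

Restricting her counts to the coding sequence would estimate the same change with fewer reads and less precision. Her conclusion concerns RNA, so it does not depend on a peptide assay either. She should run the analysis on standard whole-gene counts, with her normal library normalization, and report the fold change as proposed.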